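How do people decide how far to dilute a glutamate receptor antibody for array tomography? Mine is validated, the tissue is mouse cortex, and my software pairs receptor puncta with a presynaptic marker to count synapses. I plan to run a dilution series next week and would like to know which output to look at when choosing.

Most people would dilute until the percentage of puncta at synapses collapses, then step back. That warning may never come. With some validated receptor antibodies in mouse cortex, the percentage barely changes from 1:25 to around 1:3000, yet synapses detected per volume decline two- to eightfold.

Plot both against dilution, keeping the reference stain and settings identical. Check that the percentage clearly exceeds what you get with the reference shifted a few micrometres, and that omitting the antibody leaves few detections. Unless further dilution improves the percentage by more than about 15 points, pick the most dilute stain that retains your synapse density.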